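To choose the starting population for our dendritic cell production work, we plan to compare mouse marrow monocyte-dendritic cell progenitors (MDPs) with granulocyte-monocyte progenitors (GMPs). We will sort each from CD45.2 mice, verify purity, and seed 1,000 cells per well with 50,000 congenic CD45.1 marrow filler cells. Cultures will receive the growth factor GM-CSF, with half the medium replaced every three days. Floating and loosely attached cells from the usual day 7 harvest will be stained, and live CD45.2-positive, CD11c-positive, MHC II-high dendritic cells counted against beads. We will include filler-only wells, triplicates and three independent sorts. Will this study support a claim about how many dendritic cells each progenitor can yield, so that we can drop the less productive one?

Fifty filler cells for every sorted progenitor means that most dendritic cells in a well may come from the filler. That should not corrupt the count, because CD45.2 identifies the donor progeny and filler-only wells show the background in that gate. The excess also gives both populations much the same environment. Bead counting avoids the distortions of percentages, and three verified sorts should expose any large effect of sorting variability.

GM-CSF also produces CD11c-positive macrophages, which could inflate the yield. They are mostly MHC II-intermediate and more adherent, so collecting loose cells and gating on high MHC II is a reasonable working definition for a production comparison.

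The single harvest is harder to dismiss. Day 7 is customary for whole marrow, where precursors at many stages feed the culture in overlapping waves. A sorted population behaves more like one cohort, which expands, differentiates and then dies off. MDPs are close to the dendritic cell fate and may peak early. GMPs may spend longer dividing and passing through a monocyte stage before becoming MHC II-high. Mature dendritic cells survive only a few days, so day 7 could catch one population declining and the other still rising. With roughly one division a day, a two-day offset could shift counts about fourfold, enough to reverse a ranking. Fillers will not synchronise the cohorts, and replication would simply reproduce the same timing bias. I cannot be sure which way it would fall, but the risk of discarding the better producer is real.

As designed, the study supports a claim about day 7 yield only, and I am fairly sure that is too little to justify dropping either progenitor. Seed parallel wells for harvest on days 3, 5, 7, 9 and 12, extending if counts are still rising, and choose by comparing each population at its own peak.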